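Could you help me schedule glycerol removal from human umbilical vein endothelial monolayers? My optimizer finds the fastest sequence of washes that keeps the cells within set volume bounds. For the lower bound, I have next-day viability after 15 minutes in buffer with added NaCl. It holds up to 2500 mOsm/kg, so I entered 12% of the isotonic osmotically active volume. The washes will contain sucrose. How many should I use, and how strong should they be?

Settle that 12% first, because every wash depends on it. Sucrose can injure endothelial monolayers more than NaCl at the same nominal osmolality, so your salt data may permit damaging washes. Reports vary between labs, so test your own cultures.

Repeat the exposure with parallel sucrose and NaCl series in one buffer, matched by osmometer from 500 to 4000 mOsm/kg. Compare next-day yields against equally washed isotonic wells. Pick an osmolality below where either curve drops, divide isotonic osmolality by it, and enter that bound. Then rerun the optimizer and confirm its complete schedule on cells.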